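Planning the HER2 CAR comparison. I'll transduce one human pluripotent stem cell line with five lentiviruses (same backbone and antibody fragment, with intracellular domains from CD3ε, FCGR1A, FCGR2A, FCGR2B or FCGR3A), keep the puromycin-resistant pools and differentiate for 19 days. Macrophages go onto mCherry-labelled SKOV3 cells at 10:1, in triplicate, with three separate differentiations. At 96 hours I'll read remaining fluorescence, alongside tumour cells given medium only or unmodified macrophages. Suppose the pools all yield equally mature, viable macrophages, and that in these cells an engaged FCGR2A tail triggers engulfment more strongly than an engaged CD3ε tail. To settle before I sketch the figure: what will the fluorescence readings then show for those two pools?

If this comparison gave the wrong ranking with both controls looking fine, I would trace it to the gap between selecting stem cells and assaying macrophages. Puromycin resistance doesn't guarantee surface CAR 19 days later, because lentiviral cassettes can be silenced and tails can affect trafficking. However, the shared line and backbone should make silencing broadly similar, and pools average over integration sites. To reverse the order, FCGR2A would need an expression deficit large enough to cancel its signalling advantage, and there is no particular reason to expect that. If anything, the CD3ε tail, which carries an ER retention motif, is likelier to be underexpressed. That would widen the gap, so a surface CAR stain matters mainly for attributing its size to signalling.

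The readout could also hide a difference. Both pools might clear nearly every target at 10:1, or engulfed mCherry might keep fluorescing inside macrophages. But SKOV3 cells are large, adherent and still dividing, so complete clearance by the weaker receptor is the less likely outcome. Engulfed cells also stop making mCherry while survivors multiply for four days, so lingering protein should only narrow the difference.

I would sketch FCGR2A with less remaining fluorescence than CD3ε. Medium-only wells should be highest, with unmodified macrophages near or somewhat below them, CD3ε probably lower again, and FCGR2A the lowest of these four. Your assumptions support that order for the two pools, but leave the size of the gap open.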